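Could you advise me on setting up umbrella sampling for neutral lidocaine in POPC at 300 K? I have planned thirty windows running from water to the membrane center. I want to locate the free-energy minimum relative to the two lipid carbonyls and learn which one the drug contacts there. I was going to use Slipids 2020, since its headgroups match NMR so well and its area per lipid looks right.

Start from the original Slipids parameters, and test both releases on drug-free bilayers before launching any windows. Despite its good area, the update has roughly fourfold greater sn-1 order error and puts your two reference carbonyls level. Compute S = ⟨3cos²θ − 1⟩/2 for each upper-chain hydrogen, with θ between the C–H bond and membrane normal, and compare with NMR, especially at C2 and C3. Then require the sn-1 ester to lie deeper than sn-2 beyond block-averaged error. That expectation rests on structural reasoning, so repeat the windows around your minimum with both releases.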